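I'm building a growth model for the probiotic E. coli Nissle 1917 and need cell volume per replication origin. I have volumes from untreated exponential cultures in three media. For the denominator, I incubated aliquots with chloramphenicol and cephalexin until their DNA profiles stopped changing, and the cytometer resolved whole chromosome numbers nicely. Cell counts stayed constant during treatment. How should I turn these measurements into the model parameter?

Your denominator needs remeasuring with rifampicin. Chloramphenicol blocks new protein almost instantly, yet origins go on firing for longer than they do under rifampicin. Some cells that had two origins consequently end up with four complete, nicely resolved chromosomes. Your counts are ceilings, possibly high by something like a quarter, which makes your volumes per origin lower bounds.

For each medium, grow a new exponential culture and measure untreated volumes. At the same moment, put one aliquot into rifampicin at 300 µg/ml and another into chloramphenicol at 200 µg/ml, both with cephalexin at 36 µg/ml. Allow roughly four hours, checking again for steady cell counts and settled, distinct peaks.

From the rifampicin aliquot, compute origins as Σ n·f(n), where f(n) is the share of cells carrying n chromosomes. Divide mean untreated volume by this number.

The second aliquot tells you whether Nissle shows the bias, which is worth testing because experience elsewhere is mixed. Compare the two means separately for each medium, as no single correction can be assumed to fit all three.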